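Does fixing a tissue erase its small-molecule chemistry? Fly brains carrying a fluorescent lactate sensor would seem to need live imaging. However, resting differences between genotypes remain visible after brief, cold fixation, possibly because the sensor's shape is preserved.

Formalin might similarly be expected to wash drugs out of a rat's eye. Brief fixation loses surprisingly little from pigmented eyes, for unknown reasons, although albino eyes lose more. In each case information outlasts processing, within limits that a known positive can reveal.

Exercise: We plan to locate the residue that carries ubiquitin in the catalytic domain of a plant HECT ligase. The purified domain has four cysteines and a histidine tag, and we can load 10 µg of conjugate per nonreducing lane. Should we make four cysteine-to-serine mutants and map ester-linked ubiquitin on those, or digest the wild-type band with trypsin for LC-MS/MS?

Solution: The first route is a detour around damage that nobody has measured. Wherever detection needs only a remnant, such detours may be unnecessary. Gel separation and digestion stand where fixation stood, and the cysteine's diglycine tag is the signal presumed lost. We could spend weeks on altered proteins when the native site was readable. Unlike fixation, though, digestion offers no prospect of holding anything in place, so we must rely on abundance.

On a plentiful E2 enzyme, both cysteine-linked and serine-linked diglycine can withstand boiling, electrophoresis and in-gel digestion well enough for identification. For this ligase, survival is only a suspicion, so try the wild type beside a charged E2 and its active-site serine mutant, with no-ATP controls. Leave out DTT and iodoacetamide, and search for 114.0429 Da on cysteine, serine, threonine and lysine. Both standards should show their sites. If only the ligase fails, lability remains possible, so denature it in SDS at room temperature and consider a three-hour Arg-C Ultra and Lys-C digest at pH 5, testing that on the standards first.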